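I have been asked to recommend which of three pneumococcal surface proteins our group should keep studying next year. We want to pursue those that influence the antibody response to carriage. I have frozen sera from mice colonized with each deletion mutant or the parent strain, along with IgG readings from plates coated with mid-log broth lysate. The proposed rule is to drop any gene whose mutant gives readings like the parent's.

I cannot drop a gene on these readings alone. Colonizing pneumococci live in biofilms, and the antibodies they induce tend to bind biofilm lysate more strongly. Broth lysate could make unequal responses look alike.

First I will confirm by crystal violet staining that the parent forms good biofilms, since a poor former adds little signal. Then I will lyse its 24-hour biofilms and mid-log cells identically, coat separate wells at 2 µg/mL, and run every serum on both, including naive controls. My recommendation will wait for that comparison.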